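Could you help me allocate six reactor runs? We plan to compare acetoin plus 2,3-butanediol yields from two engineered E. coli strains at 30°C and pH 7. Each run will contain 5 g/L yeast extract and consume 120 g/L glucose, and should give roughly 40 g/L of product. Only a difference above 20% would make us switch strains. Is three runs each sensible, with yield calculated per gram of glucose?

You are crediting one substrate with product made in a medium that contains other food. When cells can make the same product from that food, the substrate gets credit it hasn't earned. This matters greatly with acetate, where titers are tiny and cultures given yeast extract can make nearly as much product without acetate as with it. That work calls for defined medium with aspartate and vitamins.

To mislead, though, the supplement must be able to furnish a substantial share of the product. Your 40 g/L is eight times the entire mass of extract. Even if half that mass became product, it would contribute about 6%, well short of your threshold.

So keep the medium and run each strain three times from independent precultures. Pair the strains by day, sum the two products, and divide by glucose consumed.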